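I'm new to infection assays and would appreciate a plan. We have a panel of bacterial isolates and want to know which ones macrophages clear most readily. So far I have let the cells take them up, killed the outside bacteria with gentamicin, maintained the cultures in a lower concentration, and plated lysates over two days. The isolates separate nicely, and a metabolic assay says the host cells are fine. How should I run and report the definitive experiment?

Add a count of the bacteria coming out of the cells. At present, gentamicin kills those and the macrophages get the credit. Losing a tenth every two hours instead of a hundredth would, if sustained, make a roughly threefold difference in a day. Your metabolic assay averages over the well and can overlook individual dying cells that expel bacteria.

1. Set up separate wells for every isolate and harvest. After high-dose gentamicin, wash and lyse one set for the starting count, L0. Keep the others in the low dose.
2. Two hours ahead of each harvest, wash at least twice and switch to medium without antibiotic. Plate the final wash to reveal leftover extracellular bacteria.
3. At harvest, take off all the supernatant before any washing. Plate it, spinning it down first if bacteria are scarce, to get released colony-forming units per well, S.
4. Lyse the macrophages in that same well and plate them to get L.
5. Test whether each isolate multiplies in your medium during the window, ideally in a pilot. Take timed colony counts from macrophage-free supernatant, or watch for division by microscopy. When growth resumes is uncertain, and optical density can miss its start.
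6. If they multiply, shorten the window. Twenty minutes can be enough, but confirm that you still detect release. Never leave the antibiotic out overnight.
7. Report retention, L/L0, release fraction, S/(S+L), and total viable recovery, (S+L)/L0. Rank on retention with release beside it.

Poor retention with little release fits clearance, whereas poor retention with heavy release leaves survival undecided. Total recovery omits everything that left before the window, so an unchanged order doesn't rule out bias. Sample several windows before estimating cumulative loss, and use live imaging if possible to tell ejection from detached infected cells. If release stays low and similar across the panel, your ordinary ranking will do.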